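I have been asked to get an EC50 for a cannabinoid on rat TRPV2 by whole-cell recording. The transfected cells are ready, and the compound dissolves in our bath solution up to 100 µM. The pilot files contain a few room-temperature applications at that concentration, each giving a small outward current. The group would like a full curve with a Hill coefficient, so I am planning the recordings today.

Most people would first try short applications at room temperature, perhaps sensitizing the channel to enlarge the signal. But size and speed are separate problems. With an agonist this weak, even sensitized channels can give currents that are still climbing after minutes. I would be fitting values below steady state, and solubility stops me from adding more compound. I need to prime with heat once and then stay warm for the entire series.

1. I will use calcium-free solutions, with 5 mM EGTA outside and 10 mM inside, and take one cell per coverslip because its neighbors get heated too.
2. After break-in at 25 °C, I will hold at −70 mV without agonist.
3. I will ramp once to about 60 °C at 5 °C/s, looking for a steep inward current near 55 °C. I cannot assume that 2-APB would prime equally well.
4. I will bring the perfusate to 42 °C and keep it there. This is below the heat threshold, and it is what brings the plateaus within reach.
5. Holding at 0 mV, I will ramp from −100 to +100 mV at 0.4 V/s every second and collect a stable baseline.
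6. I will apply 10, 30, 60 and 100 µM, waiting for each plateau and adding points where the response changes most.
7. After subtracting the primed 42 °C baseline, I will fit I = Imax/[1 + (EC50/c)^h] separately at −100 and +100 mV, with c the concentration and h the Hill coefficient.

Vehicle and untransfected controls get identical heating to expose drift and leak. If the curve still rises steeply at the top, the EC50 is unresolved. Otherwise, I will report an apparent value for heat-primed channels at 42 °C. The evidence for this recipe is thin and 42 °C is only a working value, so I will inspect my own time courses before trusting the fit.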